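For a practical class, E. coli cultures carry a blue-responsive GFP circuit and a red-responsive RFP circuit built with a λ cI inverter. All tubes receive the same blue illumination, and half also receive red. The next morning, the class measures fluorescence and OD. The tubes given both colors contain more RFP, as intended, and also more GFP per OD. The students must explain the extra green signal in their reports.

Question 1: What would most people try first?

Answer: They would check whether red light stimulates the blue sensor, since burden should lower GFP. That overlooks the repressor.

Question 2: What else differs between the tubes?

Answer: Blue-only tubes have RFP off and cI high. Abundant cI can depress circuits it was never designed to control, so red may simply relieve suppression.

Question 3: Which experiment tests this?

Answer: Remove the inverter, keep both sensors, and compare background-corrected GFP per OD with and without red. Losing the difference implicates the inverter, although the mechanism remains unsettled.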